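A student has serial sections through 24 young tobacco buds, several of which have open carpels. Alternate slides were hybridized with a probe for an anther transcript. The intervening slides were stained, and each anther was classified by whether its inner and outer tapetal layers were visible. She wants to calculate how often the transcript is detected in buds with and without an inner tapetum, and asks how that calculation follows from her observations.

The classifications come from neighboring sections of the very anthers that were probed. That determines which calculation is valid.

Suppose the inner tapetum appears at age a and the carpels fuse at a later age b. Any bud collected between a and b has both a tapetum and open carpels. Calling all open buds "without tapetum" would therefore mix two populations. Their detection rate would be (1 − f) × p0 + f × p1, where f is the fraction already possessing the layer, and p0 and p1 are the rates without and with it. This matters when carpels supply the labels, because b − a can be around two days under short days.

Here the layer itself supplies the label. A bud between a and b enters the correct group whatever its carpels look like, so slow closure contributes no mixing.

She can use ordinary proportions. In each group, divide the number of buds showing signal by the number examined, and report a binomial confidence interval. No alignment by age or pistil length is required.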